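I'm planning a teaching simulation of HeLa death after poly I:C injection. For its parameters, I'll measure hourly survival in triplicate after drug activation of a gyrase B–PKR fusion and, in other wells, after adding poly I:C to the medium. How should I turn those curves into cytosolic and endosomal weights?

Best answer: You're calibrating each input with the other switched off, so anything conditional will get too little weight. A fungal suppressor of plant immunity likewise scores zero if nobody adds the trigger whose effect it suppresses.

Your endosomal weight will be near zero, and the simulation will predict about half the cells dying when injection kills nearly all. Injected RNA also relies on endosomal signalling through TRIF, which becomes lethal once PKR depletes cFLIP and releases caspase 8.

Add wells receiving both 10 nM coumermycin and 5 µg/ml poly I:C. Compare their fractional survival with the product of the separate survivals, and fit the shortfall as an interaction term. Repeat without TRIF, where that term should disappear.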